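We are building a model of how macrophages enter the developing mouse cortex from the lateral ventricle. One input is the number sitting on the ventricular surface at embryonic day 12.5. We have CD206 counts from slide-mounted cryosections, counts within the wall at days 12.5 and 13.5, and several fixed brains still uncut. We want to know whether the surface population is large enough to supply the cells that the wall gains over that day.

Cover each freshly cut slice with agarose before staining, and take your model's input from those slices. The reason follows from how a count arises.

In life, most ventricular macrophages cling to the surface without tissue around them. Cutting exposes them, and during processing they detach, even from mounted cryosections, where they pile up on the glass. For any patch:

Observed density = living density × fraction remaining attached.

Cells inside the wall are held in place. Your ratio of surface supply to wall gain therefore shrinks by that unknown fraction, and an adequate supply could look inadequate. Bare floating sections leave some patches full and others nearly empty, so no single multiplier rescues them either. You must bring the fraction close to one physically:

1. Embed the uncut brains in agarose, with ventricles closed.
2. Make vibratome slices about 500 µm thick.
3. With minimal rinsing or transfer, gently drop fresh agarose onto each.
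4. Add a coverslip, and remove it once the gel sets.
5. Stain through the gel for CD206 and ZO-1, adding Iba1 if there is no reporter.
6. Take confocal stacks away from the cut faces. Divide attached cells by ZO-1 surface area and wall cells by volume. List unattached luminal cells separately.

Pilot the conditions, starting with 4% paraformaldehyde before slicing, 2–3% low-melting agarose near 37°C, and antibody incubations of one to three days. Plot signal against depth and use only evenly labeled depths.

The standing supply is then surface density × regional area. Measure it at day 12.5 itself, because density is much lower a day later.

Protected slices should approach living densities, but supporting evidence is limited. Before fitting the model, look for bare patches, clumps and cells on the glass, and image reporter slices before and after staining if you can.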